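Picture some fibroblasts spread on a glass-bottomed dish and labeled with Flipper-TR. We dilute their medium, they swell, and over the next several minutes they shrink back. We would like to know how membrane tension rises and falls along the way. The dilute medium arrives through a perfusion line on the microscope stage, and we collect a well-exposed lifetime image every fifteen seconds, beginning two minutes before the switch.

Most of you would simply plot the live lifetimes against time, and you would be right. When cells recover before we can image them, we stain them alive and fix them in mid-response, since lifetime differences can survive paraformaldehyde. But these cells swell under the objective, and our frames come much faster than their recovery. So keep them alive. Fit each membrane's decay with two exponentials, take the component holding most photons, and follow its change from that cell's own baseline. A rise is consistent with increased tension.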